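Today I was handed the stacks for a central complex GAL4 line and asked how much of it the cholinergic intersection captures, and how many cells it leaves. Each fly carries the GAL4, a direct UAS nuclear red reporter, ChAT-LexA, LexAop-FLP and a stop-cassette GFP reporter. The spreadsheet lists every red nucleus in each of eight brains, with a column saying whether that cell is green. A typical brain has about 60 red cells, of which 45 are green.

I should simply divide and subtract within each brain. The captured fraction is the number of cells that are both red and green divided by all red cells, and the remainder is the number of red cells without green. For the typical brain, that gives 75% captured and 15 cells left.

This arithmetic goes wrong when the parent total comes from one genotype and the intersection total from another. An intersection can label cells outside the counted parent, which inflates the fraction and shrinks the remainder. Here, both labels were scored in the same specimen, and every row of the spreadsheet starts from a red nucleus. Any green cell outside the parent never entered the count, so my numerator belongs to my denominator by construction. No extra crosses are needed for this question.

I will calculate both values for all eight brains and report their means and spread, with the genotype and sample size. The legend will describe them as parent cells labelled and not labelled by the ChAT-LexA intersection.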